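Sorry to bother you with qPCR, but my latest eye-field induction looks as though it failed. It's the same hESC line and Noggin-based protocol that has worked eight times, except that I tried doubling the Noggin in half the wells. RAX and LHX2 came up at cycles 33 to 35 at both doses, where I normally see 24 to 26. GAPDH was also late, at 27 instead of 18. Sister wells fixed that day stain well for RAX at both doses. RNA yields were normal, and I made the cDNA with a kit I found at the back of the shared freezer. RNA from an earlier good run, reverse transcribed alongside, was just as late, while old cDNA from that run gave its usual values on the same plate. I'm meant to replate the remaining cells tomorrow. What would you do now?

Replate tomorrow as planned. Your induction almost certainly worked, and the reverse transcription failed. Known good RNA came up late with that kit, while its old cDNA ran normally, which clears the primers, master mix and machine. GAPDH and your targets also slipped by the same nine cycles, equivalent to about 500-fold less cDNA, and the RAX staining independently supports eye-field identity.

Here is what I'd do:

1. Keep the two Noggin doses separate when you replate, and save a little of each in lysis buffer at -80 °C as a backup.

2. Remake the cDNA from your existing RNA with a new or recently proven kit. Use equal input, say 500 ng per 20 µL reaction, and include the earlier good RNA and a no-RT control.

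3. Run GAPDH first, with the old cDNA alongside. If it's back near 18, go on to RAX and LHX2, which I'd expect around 24 to 26.

4. If it's still late, check RNA integrity on a gel or Bioanalyzer, and replace the water and anything else both sets of samples shared, including DNase reagents. If the RNA is intact, try reverse transcribing a tenfold dilution. An equal or earlier Ct suggests an inhibitor, which a column cleanup should remove.

Don't use this plate to compare the Noggin doses, even after normalizing, because values at 33 to 35 cycles are too noisy. Use the repeat, along with the fraction of RAX-positive cells in your stained wells. If the doses look alike, stay with the usual one, and if doubling looks better, confirm it in two more inductions before switching.

Label the old kit as suspect and tell whoever owns it, so it doesn't catch out the next person.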